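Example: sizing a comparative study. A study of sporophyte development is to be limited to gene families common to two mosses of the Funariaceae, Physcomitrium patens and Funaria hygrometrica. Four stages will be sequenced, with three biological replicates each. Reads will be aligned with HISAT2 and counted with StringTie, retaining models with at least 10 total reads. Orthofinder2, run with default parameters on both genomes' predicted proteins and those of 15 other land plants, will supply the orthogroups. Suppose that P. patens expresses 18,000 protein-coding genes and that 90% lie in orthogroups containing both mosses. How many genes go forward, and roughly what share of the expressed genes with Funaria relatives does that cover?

The count is 90% of 18,000, or 16,200 genes, leaving 1,800 outside the shared orthogroups. The share covered depends on how many of those 1,800 have Funaria relatives that the clustering missed.

Orthofinder can split families or overlook distant homologs, particularly among short or rapidly evolving proteins. These two mosses belong to the same family, however, and most corresponding proteins should be similar enough to group easily. Orthogroups built across 17 land plants also gather descendants of much older ancestral genes, so they will seldom separate such close counterparts.

The arithmetic limits the possible damage. If every excluded gene had an overlooked relative, coverage would still be 90%. If a third did, it would be 16,200 out of 16,800, or about 96%. Such misses could noticeably inflate a count of species-specific genes, but they have little effect on the size of the shared set.

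About 16,200 P. patens genes therefore go forward. They cover at least about 90% of the expressed genes with Funaria relatives, and probably 95% or more as a rough estimate, so the study can be sized on that figure.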